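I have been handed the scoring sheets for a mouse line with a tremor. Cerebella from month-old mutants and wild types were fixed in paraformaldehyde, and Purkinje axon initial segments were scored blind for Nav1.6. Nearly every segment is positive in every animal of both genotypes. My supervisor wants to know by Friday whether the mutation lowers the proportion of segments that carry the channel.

I should compare the existing percentages, with each mouse as one replicate, and report the difference with its confidence interval. Restaining with glyoxal fixation and a better antibody would matter if the mutants showed a deficit, since paraformaldehyde or weak labeling can make channel-containing segments look empty, unequally between groups. Here both genotypes are already almost fully positive, so there is no shortfall for hidden channel to explain. I will write that no reduction in the positive fraction is evident, without implying equal channel amounts or currents.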